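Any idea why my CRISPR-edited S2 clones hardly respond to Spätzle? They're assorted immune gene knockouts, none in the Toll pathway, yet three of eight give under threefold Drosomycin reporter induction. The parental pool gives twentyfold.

The likeliest explanation is clonal variation. S2 cultures are heterogeneous in karyotype and expression, so the pool's twentyfold induction averages over strong and weak responders. Three poor clones out of eight could easily come from cloning alone, for example through low expression of Toll or Dorsal.

Look at the raw luciferase values first, because two other problems also shrink fold induction. If Renilla is very low, those clones probably transfect poorly or are unhealthy, leaving the signal near background. Check with a GFP plasmid and retest at matched density in log phase. If unstimulated firefly is high, the reporter is already on, through stress or loss of a negative regulator, so compare basal and induced levels separately. A real requirement for the edited gene is possible, but less likely across assorted targets. The exception would be a Relish knockout, since this Spätzle response can need Relish in S2 cells even when upstream Imd components are dispensable. That varies between labs, so check it with the knockdown and rescue below.

Next, run the three clones, one good clone and the parental pool with the same Spätzle batch, and measure endogenous Drosomycin, Toll, MyD88, Dif and dorsal by qPCR. Normal Drosomycin induction points to reporter delivery, while low expression of a pathway component suggests where the clone is deficient. In parallel, knock down each edited gene in the parental pool. If good knockdown leaves the response intact, clonal background is the better bet. The deciding test is to re-express the gene in its knockout, using a guide-resistant construct if Cas9 is still present. Rescue would mean you have a real phenotype.

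For the next round, I'd subclone the parental line first, pick a stable, strong responder and edit that. Keep at least three independent knockouts per gene, ideally from two guides, and compare them with several control clones taken through the same procedure. Those controls show how much spread cloning alone produces. Freeze everything early, since responsiveness can drift.

If clones remain too variable, use freshly edited, selected pools or RNAi, both of which average out the background differences.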